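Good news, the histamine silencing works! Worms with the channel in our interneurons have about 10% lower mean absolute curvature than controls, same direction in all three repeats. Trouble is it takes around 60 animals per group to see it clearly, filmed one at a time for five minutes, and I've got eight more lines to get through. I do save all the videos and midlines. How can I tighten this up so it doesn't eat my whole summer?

Your best bet is a sharper readout from the midlines you already have. Mean absolute curvature mixes body regions and behaviours, so a large, specific effect can shrink to 10%. Split the data into forward runs, reversals and turns, then plot curvature along the body for each. You may find that only head bends change, or that the worms just make fewer deep turns.

Even within forward runs, undulation and turning tend to move oppositely, so your effect may be partly cancelling. Run principal component analysis on control midline angles, rebuild every worm's postures from the first two components (undulation), and take the remainder as turning. Try the summed absolute angles of each as readouts.

Choose the best measure on two repeats and check it on the third. Also reanalyse just the first one, two and three minutes to see how much filming you need.

Next, try recording each worm before and after histamine, with channel-free animals treated identically to control for time and handling. Pairing pays off if individuals differ consistently, so first check that the two halves of your existing videos correlate well within each group.

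The surest time saving is filming five to ten worms together, provided you keep roughly 100 pixels along each body. Downsample an old video to check that the effect survives, and count plates as your replicates.

Then run two or three lines per session against shared controls. If the effect stays small, screen with about 30 animals per line and give the promising ones a full, fresh repeat, treating borderline negatives as unresolved.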